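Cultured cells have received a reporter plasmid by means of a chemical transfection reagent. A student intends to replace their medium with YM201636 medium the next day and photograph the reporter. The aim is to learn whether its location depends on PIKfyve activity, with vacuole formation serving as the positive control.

**1. Why might the treatment be weaker than planned?**

Reagent remaining after one medium change can precipitate YM201636, reducing the concentration available to cells.

**2. What should the student do differently?**

The student should rinse all dishes, controls included, at least three times with warm, drug-free complete medium, then apply inhibitor prepared in fresh medium. This holds even a day after transfection.

**3. Would vacuoles demonstrate that the whole dose arrived?**

They would not. Mild vacuolation can occur at just 100 nM, so it can persist despite considerable drug loss.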